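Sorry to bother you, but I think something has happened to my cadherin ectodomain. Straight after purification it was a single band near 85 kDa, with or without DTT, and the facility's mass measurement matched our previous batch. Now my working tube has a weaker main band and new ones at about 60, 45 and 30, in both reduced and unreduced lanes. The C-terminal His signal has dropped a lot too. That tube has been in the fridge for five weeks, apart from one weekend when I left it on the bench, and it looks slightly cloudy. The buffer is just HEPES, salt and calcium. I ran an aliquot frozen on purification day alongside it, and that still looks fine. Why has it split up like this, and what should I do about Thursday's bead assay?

It has most likely been cut by proteases from microbes growing in the tube, given the cloudiness, warm weekend and lack of preservative. A trace of copurified protease could also do it. Either way, discrete fragments and loss of the His signal fit proteolysis, and your frozen aliquot shows that the original prep was sound.

Discard the working tube and use frozen stock on Thursday. Filtering won't rescue it, and the fragments could occupy the beads or interfere with adhesion.

Thaw a fresh aliquot on the day, keep it on ice, spin it cold for ten minutes at about 15,000 g and measure the supernatant's concentration. Make fresh, 0.22 µm filtered buffer in case the old bottle was the source, and keep calcium at 1 to 2 mM or your usual level, since cadherins are much more easily cleaved without it. Run a little on a gel and include an EDTA or EGTA control to confirm calcium-dependent binding. Chelators can strip nickel beads, so use calcium-free buffer as the control with those.

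For future storage, snap-freeze single-use aliquots at −80 °C and keep thawed ones for about a week at most, with 0.02% azide if no live cells are involved. If clean aliquots also get clipped, add EDTA-free protease inhibitors and a size-exclusion step to the next prep.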